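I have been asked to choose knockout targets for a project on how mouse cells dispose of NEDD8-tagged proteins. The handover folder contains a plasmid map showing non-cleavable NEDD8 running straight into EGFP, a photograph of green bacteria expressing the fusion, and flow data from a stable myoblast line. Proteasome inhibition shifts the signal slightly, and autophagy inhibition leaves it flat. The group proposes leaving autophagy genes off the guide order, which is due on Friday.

A cytometer sees only the reporter molecules that fluoresce, and NEDD8 attached directly to GFP's N-terminus is nearly dark in mammalian cells. Our faint signal could be mostly traces of cleaved GFP. A whole pathway could be hiding behind that flat histogram, so I cannot drop autophagy. The photograph is no help, since the direct fusion is bright in E. coli anyway.

First, and above all, I need to rebuild with a spacer. Eight residues can bring back the light while keeping turnover fast. Support comes from just one spacer with EGFP in one mouse line, so I will try two candidates. Worry about adding a lysine is no reason to go without, because a working spacer can contain one.

Second, I will confirm that precursor glycines 76 through 78 are all alanines. On GFP blots with and without inhibitors, I will look for the fusion near 36 kDa and free GFP near 28 kDa. That tells me about cleavage only, as an intact fusion can still be dark.

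Third, I must distinguish dark protein from scarce protein in our myoblasts. I will block ubiquitin E1 with 10 µM MLN7243 for two to three hours. Blocking the proteasome or autophagy alone would probably only double or triple the protein.

Fourth, I will split each sample between flow and a blot in the linear range, then calculate:

Brightness = (treated − untreated mean fluorescence) / (treated − untreated band intensity).

A destabilized GFP known to fluoresce goes on the same membrane. If ours is severalfold dimmer, I will change the spacer or score the knockouts by blot.

Fifth, I will blot a cycloheximide chase to make sure the new fusion is still short-lived, using a half-life of roughly half an hour as a guide. I will also check every negative flow result by blot, because the spaced reporter's fluorescence response is established only for E1 inhibition.

Before Friday, I can blot the existing line after each inhibitor. Autophagy genes stay on the order meanwhile.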